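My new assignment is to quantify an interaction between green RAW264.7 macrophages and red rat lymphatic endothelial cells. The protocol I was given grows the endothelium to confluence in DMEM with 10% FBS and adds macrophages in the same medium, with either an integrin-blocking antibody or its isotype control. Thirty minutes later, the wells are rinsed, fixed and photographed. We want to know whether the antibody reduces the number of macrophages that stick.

This pairing makes me stop and think about the medium. When the aim is to count hybrids accumulating over days, 10% FBS suppresses nearly all of the signal. For that job I would let the cells attach overnight and then move them into serum-free DMEM with 1% BSA.

Here, though, the wells are fixed after thirty minutes, and I'm counting attached macrophages. Nothing has to fuse for a cell to be counted. Days of starvation could also kill endothelial cells and open gaps, letting macrophages stick to bare plastic and spoiling the measurement.

I'll therefore follow the protocol as written. I'll check that each monolayer is intact, add equal numbers of macrophages, match the antibody concentrations and rinse every well in the same way. Then I'll count green cells per unit area of red monolayer in preselected fields, with the treatment labels hidden. Dividing the blocking-antibody mean by the isotype mean gives relative adhesion for each experiment, and I'll repeat that on separate days with the same serum lot.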